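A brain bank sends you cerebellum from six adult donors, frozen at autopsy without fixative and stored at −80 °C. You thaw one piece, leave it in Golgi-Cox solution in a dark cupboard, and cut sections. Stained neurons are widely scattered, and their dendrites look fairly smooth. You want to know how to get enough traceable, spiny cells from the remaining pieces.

**1. How do such sections arise?**
Thawed, unfixed brain digests itself when warm, probably before the stain penetrates. Room temperature may reveal only about a quarter as many neurons as near-freezing incubation.

**2. What should you change?**
Immerse barely thawed 3 mm slabs in chilled solution. Keep the jar in ice water, in darkness, for 30 days, renewing the solution after one day and then about weekly. Warming would worsen the decay.

**3. What is the cost?**
Visible dendrites are somewhat shorter. Evidence is limited, so check a spare piece.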